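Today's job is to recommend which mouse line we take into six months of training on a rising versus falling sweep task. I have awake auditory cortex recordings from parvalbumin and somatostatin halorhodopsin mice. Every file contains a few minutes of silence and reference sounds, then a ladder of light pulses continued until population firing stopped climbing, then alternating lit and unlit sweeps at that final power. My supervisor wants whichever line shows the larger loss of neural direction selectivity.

The ladder continued until firing stopped climbing, so suppression was pushed toward its ceiling before tuning was tested. That much disinhibition can leave awake cortex irreversibly bursty and unresponsive to sound. Lit and unlit trials would both be affected, and a somatostatin effect that works through recurrent activity could be hidden. I might reject the very line we need.

This lasting change is one lab's unquantified observation, and bright light has given mixed results elsewhere, so I will test for it. The opening minutes let me compare light-off rate, burstiness, and sound responses before the ladder, just after it, and at the close. A session with a persistent shift cannot count against either line.

I also need comparable suppression, which equal brightness does not guarantee. I will calculate 100 × (on − off)/off from spontaneous population firing.

Unless I have stable, matched sessions, I will request unexposed mice. After a baseline, we will start dim, stop at the first clear rise, match the lines within 25–100%, and verify the state again. Then I can rank them.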